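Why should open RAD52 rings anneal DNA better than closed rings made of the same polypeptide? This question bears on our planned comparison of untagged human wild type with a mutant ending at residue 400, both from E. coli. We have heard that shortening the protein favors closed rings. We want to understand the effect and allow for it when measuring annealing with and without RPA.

Most people would first look for damaged or misfolded protein by SDS-PAGE, intact mass or circular dichroism, but the forms look identical by all three. The explanation is unsettled. The gap itself may make open rings more active, or they may release more small oligomers.

Either way, closed rings can bind single-stranded DNA about an order of magnitude more weakly, anneal it less well and lack stimulation by RPA. A truncation that enriches them could appear defective for that reason alone. Findings on both ring forms and RPA stimulation vary between labs, so check ours as follows.

1. Run both proteins on high-resolution cation exchange in 25 mM HEPES pH 7.0 with reductant, using 0.2–0.6 M NaCl. Wild type needs checking too, since it may show only closed rings.
2. Identify each peak from electron microscopy class averages and record the proportions. Deletions can move peaks, and mass photometry cannot distinguish the forms.
3. To separate a mixture, hold the salt at the earlier, open peak for five column volumes, then resume the gradient. Use 0.278 M for untagged wild type and locate the mutant's own peak.
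4. Gel-filter each pool separately to keep the forms apart.
5. Match ring concentrations using ten subunits per open ring and eleven per closed ring. These values are nominal, because open rings can be smaller, and monomers and short oligomers can outnumber rings at 10 nM protein.
6. Measure each pool's annealing in magnesium buffer with 0.33 nM 68-nucleotide strands, with and without 0.33 nM RPA. Avoid 40-mers and RPA at 0.13 nM each, where no stimulation is expected.
7. Titrate from below one ring per strand, because excess RAD52 inhibits.
8. Compare open with closed to see whether form matters in our hands. Base any conclusion about the tail on mutant and wild-type pools of the same form, preferably open.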